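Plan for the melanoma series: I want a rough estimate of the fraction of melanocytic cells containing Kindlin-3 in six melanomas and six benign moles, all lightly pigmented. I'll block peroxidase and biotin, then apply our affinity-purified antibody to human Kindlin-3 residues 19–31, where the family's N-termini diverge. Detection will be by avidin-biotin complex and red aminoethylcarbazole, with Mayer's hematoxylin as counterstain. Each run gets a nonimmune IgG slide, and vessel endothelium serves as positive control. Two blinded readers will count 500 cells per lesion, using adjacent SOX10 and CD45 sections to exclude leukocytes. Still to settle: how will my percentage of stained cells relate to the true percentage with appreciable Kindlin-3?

Let's start with what could turn a cell red without Kindlin-3. Kindlin-1 and Kindlin-2 are the obvious candidates, and Kindlin-2 is widespread enough that real cross-reaction could inflate our count badly. The nonimmune IgG slide would not reveal that. But our antibody is affinity-purified against a short stretch where the family diverges, so the relatives would have to present a similar epitope despite having different sequences. That is unlikely, and we have no particular reason to expect it here.

Next we ask whether we are counting the right cells. Leukocytes are rich in Kindlin-3, and melanomas may have more infiltrate than moles. Adjacent sections will not match every cell, but SOX10 and CD45, together with morphology, let us locate melanocytic nests and avoid lymphocytes and macrophages. To shift a rough estimate by ten percentage points, we would need to mistake at least 50 leukocytes for melanocytic cells in each count of 500. A few stragglers are much more likely.

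Then we consider whether the colour can be read reliably. Brown melanin can mimic or obscure a brown chromogen, but we have a red product in lightly pigmented tissue, with peroxidase and biotin blocked and an IgG slide for comparison. Mayer's hematoxylin is alcohol-free, so it preserves the aminoethylcarbazole, provided we also mount in aqueous medium. Stained endothelium tells us that the detection worked in that section.

So we should expect the stained percentage to approximate the true percentage of melanocytic cells with appreciable Kindlin-3, in both melanomas and moles, without a large bias in either direction. Counting 500 cells gives roughly four to five percentage points of sampling uncertainty at mid-range, and more if expression is patchy. Cells with only trace amounts will score negative, which suits the question. We can go ahead as planned.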